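The blue dye in a blue-native gel is there to give protein complexes a charge. But it can also knock the head off ATP synthase, and that free head looks just like a part awaiting assembly. You see the general danger: a method breaks a connection, and we conclude that the cell never made it.

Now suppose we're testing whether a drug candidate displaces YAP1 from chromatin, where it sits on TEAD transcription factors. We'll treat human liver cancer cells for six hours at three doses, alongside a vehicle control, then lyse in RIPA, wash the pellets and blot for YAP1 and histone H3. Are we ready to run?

Here too, the connection we're measuring has to withstand our reagents, and fragile ones fail first. RIPA is our dye, and YAP1 our detachable head. If it washes off in the vehicle control, an effective drug could look useless. Histones won't warn you, because they stay put.

Will it happen to you? Labs disagree, and nobody knows why, so test it. If you only wanted nucleus versus cytoplasm, I'd say fractionate normally and check by immunofluorescence. For binding through harsh washes, crosslink the intact cells first with 1 mM DSP in PBS for thirty minutes, and quench with Tris. YAP1 can now withstand even 6 M guanidine, which clears out actin. Rinse, cleave the links with DTT, and blot. Before testing any drug, run vehicle dishes with and without DSP, and stain matched cultures.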